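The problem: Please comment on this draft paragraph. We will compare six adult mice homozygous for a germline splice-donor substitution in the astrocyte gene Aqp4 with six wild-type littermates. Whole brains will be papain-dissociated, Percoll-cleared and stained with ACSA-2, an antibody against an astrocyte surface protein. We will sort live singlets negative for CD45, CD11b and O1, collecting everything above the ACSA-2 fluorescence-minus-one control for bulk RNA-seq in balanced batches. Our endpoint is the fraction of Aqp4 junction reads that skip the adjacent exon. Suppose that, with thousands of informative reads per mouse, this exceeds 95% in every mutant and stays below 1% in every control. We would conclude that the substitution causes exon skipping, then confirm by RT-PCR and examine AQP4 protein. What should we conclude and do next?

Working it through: Let's see whether anything other than altered splicing could give you that separation. The sort is where I'd look first, because you are selecting cells by a surface protein in animals whose astrocyte membranes may have changed. From what I know, ACSA-2 recognizes ATP1B2 rather than AQP4, so the mutation doesn't remove the epitope. Staining could shift indirectly, but you collect everything above the control, and your endpoint is a ratio within one gene's transcripts. To explain the result by selection, wild-type mice would need a hidden population that skips this exon almost completely, with the sort recovering opposite populations in the two genotypes. That isn't credible for a germline change at the splice site itself.

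Could dissociation do it? Papain treatment stresses cells and strips processes, along with some of their RNA, but both groups get the same handling in balanced batches. Contaminating cells would have to supply nearly all the Aqp4 reads to matter. Neither explains a jump from below 1% to above 95% in every animal, and with thousands of reads each, sampling noise doesn't either.

Then there is what the fraction counts. A damaged donor can also cause intron retention or cryptic splicing, and decay can remove some products faster than others. So 95% of junction reads need not mean that 95% of newly made transcripts skip the exon. That would matter if you claimed skipping was the only outcome, but you claim only that the substitution causes it. Selective decay of the other products would have to enrich a trace isoform enormously while still leaving you plentiful reads, which seems a poor explanation.

A linked variant is formally possible even with littermates, but losing the adjacent exon is just what a broken donor predicts, so I wouldn't pursue it.

I'd keep the paragraph as written. With those results you can conclude, with high confidence, that the substitution causes exon skipping in the sampled astrocytes. Then do the RT-PCR and examine AQP4 protein, as you propose.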